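In situ hybridization is meant to show which cells contain an RNA, letting you map, say, one class of cone across a fish retina. But the densities can come out low, probably because the rough procedure takes some cones off the tissue.

Now think of surveying which bacteria a wall-binding protein recognises. You add EDTA to improve access, and certain species go dark, possibly because you have peeled off their binding sites. Both surveys miss something that was there before preparation.

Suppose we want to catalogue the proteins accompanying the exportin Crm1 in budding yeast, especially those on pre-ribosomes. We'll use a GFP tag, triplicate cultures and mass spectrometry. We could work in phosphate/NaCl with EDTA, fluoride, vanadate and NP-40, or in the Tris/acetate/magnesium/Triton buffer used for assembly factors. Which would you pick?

Our catalogue, too, is compiled after processing, so anything easily dislodged goes unlisted. Pre-ribosomes are our cones, and we might overlook the entire class. You may want to blame EDTA again, but these cases share a pattern, and their chemistry doesn't transfer.

For unexplained reasons, it is the Tris buffer that can lose all Crm1's pre-ribosomes. So lyse in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease inhibitors and 0.5% NP-40. Dilute the detergent to 0.2% before binding, add no Ran, and confirm pre-40S and pre-60S recovery before interpreting any absence.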